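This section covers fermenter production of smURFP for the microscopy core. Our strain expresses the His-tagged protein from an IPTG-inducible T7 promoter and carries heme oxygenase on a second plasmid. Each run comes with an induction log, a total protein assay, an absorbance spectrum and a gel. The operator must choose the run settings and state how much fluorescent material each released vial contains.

1. Read the induction log first. Strong expression can leave most chains without biliverdin, probably by outrunning its supply, so neither protein yield nor a literature ratio gives fluorescent content.
2. Pilot the usual IPTG concentration and one tenfold lower. Expression level can change loading severalfold, but experience with arabinose may not transfer to T7, so titrate further if needed.
3. Run denaturing intact-protein LC-MS on each pilot, because color and zinc staining cannot count empty chains. Include the elution of both the apo form and the holo form, about 583 Da heavier.
4. Calculate f = holo/(apo + holo) after deconvolution, assuming comparable ionization, and choose settings on both f and yield. Accept values above 0.5, since a dimer can hold two chromophores.
5. Top up well-loaded material by shaking 40 µM protein with 400 µM biliverdin in PBS plus 10% fetal bovine serum for 24 hours at 37 °C. Rescue of poorly loaded lots is unproven.
6. Repurify on nickel to remove serum and unbound pigment. Remeasure f, and label vials with f times the chain concentration.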